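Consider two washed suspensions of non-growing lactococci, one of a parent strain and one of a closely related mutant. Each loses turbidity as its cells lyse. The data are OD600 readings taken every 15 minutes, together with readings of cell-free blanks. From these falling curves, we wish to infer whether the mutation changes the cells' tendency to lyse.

Blank-corrected OD is roughly proportional to the amount of unlysed cells, so percentage lysis at time t is L = 100 × (1 − ODt/OD0).

As a simple model, let ODt/OD0 = exp(−hmt). Here h is the wall's unrestrained rate of breakdown, and m, between zero and one, is the fraction of that rate the membrane permits. Early on, two strains differing only in m are separated by approximately 100 × h × t × (m₁ − m₂) percentage points.

This gap can vanish in two ways. In plain buffer at 30 °C, both rates may be so low that it sinks into noise. Triton X-100 permeabilizes both membranes, pushing both values of m toward one and their difference toward zero. We therefore need faster lysis without equalizing m, which moderate warming may provide.

It follows that we should divide each culture among 30 and 37 °C, with and without 0.05% Triton, and take detergent-free 37 °C as a principal comparison. Compare L within conditions, against the spread of at least three independent cultures per strain.

The membrane term is hypothetical. The detergent arms help check it, since a gap persisting there implicates h instead.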